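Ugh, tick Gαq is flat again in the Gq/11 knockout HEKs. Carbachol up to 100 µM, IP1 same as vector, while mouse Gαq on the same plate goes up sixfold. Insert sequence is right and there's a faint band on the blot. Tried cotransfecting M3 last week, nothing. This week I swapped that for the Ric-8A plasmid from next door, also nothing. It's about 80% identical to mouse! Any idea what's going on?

Try M3 and Ric-8A together next. My best bet is that the cells make too little properly folded tick Gαq and that it also couples poorly, so fixing either alone leaves it flat. Nematode Gαq can need both helpers, though that doesn't hold everywhere and needs checking for tick.

For a 10 cm dish, use 3 µg Gαq, 2 µg Ric-8A, 0.6 µg M3 and 2.4 µg empty vector, and assay at 48 hours. Compare neither helper, each alone and both, with matched controls lacking Gαq and total DNA constant. Look for a dose-dependent rise above the control in three transfections. Check that the borrowed plasmid is full length and meant for mammalian expression.

The mouse response clears the cells and assay, but mouse needs neither helper, and 80% identity guarantees neither folding nor coupling. The faint band is ambiguous, since an antibody against mammalian Gαq may recognise tick poorly. Check that it's absent from the vector lane.

If the combination fails, make the constitutively active tick mutant, equivalent to mouse Q209L. Compare it with mouse Q209L and vector, with and without Ric-8A, after an hour in lithium buffer without agonist. High IP1 means the protein can drive PLCβ, pointing to coupling, while a flat result points to expression, folding or, less likely, PLCβ incompatibility.

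- For low expression, use a codon-optimised gene with a good Kozak sequence, try a fourfold DNA range, and move the cells to 30 °C for the last day of a 48-hour expression. An internal EE tag in both tick and mouse allows a fair blot. Avoid terminal tags, which can disrupt membrane attachment or receptor contact.
- For poor coupling, compare the C-terminal residues with mouse. If they differ, swap in the mouse tail, starting with the last five to eleven residues. If they match, this explanation becomes less likely.
- For poor membrane targeting, check that the N-terminus aligns with mouse and retains its palmitoylation cysteines. A clone can match a predicted transcript perfectly and still have the wrong start or splice form.

If it's still flat, I'd try tick Ric-8 or move to insect cells such as S2 or Sf9, allowing for their endogenous Gαq.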